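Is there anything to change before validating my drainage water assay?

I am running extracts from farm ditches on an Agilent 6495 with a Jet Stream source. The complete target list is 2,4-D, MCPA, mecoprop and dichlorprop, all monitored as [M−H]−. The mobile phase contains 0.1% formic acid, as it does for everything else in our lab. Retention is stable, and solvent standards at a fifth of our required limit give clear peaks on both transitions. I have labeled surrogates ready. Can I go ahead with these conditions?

Keep your formic acid mobile phase and go ahead with validation.

The additive becomes a major concern when a panel includes sartans, the blood pressure drugs measured as [M+H]+. On a Jet Stream source, most of them can deliver about ten times the response if 1 mM ammonium fluoride is used instead of 0.1% formic acid. That estimate has not been widely confirmed, so anyone measuring those drugs should compare dilute standards in both eluents.

Your list consists entirely of phenoxy acid herbicides in negative mode. For those, as for perfluorinated acids, the two additives tend to differ by only 20–40%. You already have sensitivity in hand, and a change of that size would not justify reworking stable chromatography.

You can validate in the ordinary way.

1. Run a calibration series from below your reporting limit to above the highest expected concentration. Check linearity, and follow the top standard with a blank to look for carryover.
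2. Establish where each herbicide's less intense transition gives a signal-to-noise ratio of 10. Convert that to a water concentration using your enrichment factor and recovery.
3. Split a representative ditch extract and spike one portion. Inject both portions and a solvent standard at the spike concentration.
4. Work out the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area. You want 80–120%. Include your most strongly colored water, because clean standards reveal nothing about suppression.
5. If suppression is excessive, dilute the extract or improve the cleanup. A mixed-mode weak anion exchanger works for acids when loaded at neutral pH, washed with methanol and eluted with ammoniated methanol.
6. Add your surrogates before extraction, and process blanks and replicate spiked samples to establish recovery and precision at the reporting limit.

If those checks meet your acceptance criteria, put the assay into service as it stands.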